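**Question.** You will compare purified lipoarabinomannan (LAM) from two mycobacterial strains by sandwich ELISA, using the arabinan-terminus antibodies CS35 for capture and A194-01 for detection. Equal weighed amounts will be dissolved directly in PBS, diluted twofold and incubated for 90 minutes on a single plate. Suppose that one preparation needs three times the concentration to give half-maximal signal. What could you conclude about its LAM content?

**Model answer.** Variation between plates cannot be responsible, because the samples share one.

The weak step is converting binding into quantity for samples that may be differently modified. An altered site goes uncounted, so the more heavily modified sample seems to contain less. In brain sections, routine paraformaldehyde fixation leaves many neurons unstained for nitric oxide synthase although they contain it, probably because the antibody's site is concealed.

In LAM, the modification is made by the bacterium, which attaches succinate within many of the terminal epitopes. Both preparations probably under-report, and they need not do so equally. Calling the weaker one only a third as pure could condemn perfectly good material, so its content remains undetermined.

Removing esters with mild base lowers the concentration that saturates this assay about 8- to 10-fold, probably by exposing termini. The accompanying loss of anchor lipids weakens direct coating, but imposes no net penalty when an antibody does the capturing. I would incubate part of each preparation in 0.25 N NaOH at 37 °C, beginning with two hours, then neutralise and desalt. After matching recovered carbohydrate, I would titrate these beside mock-treated portions. If only the treated curves coincide, the difference points to acylation rather than LAM content.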